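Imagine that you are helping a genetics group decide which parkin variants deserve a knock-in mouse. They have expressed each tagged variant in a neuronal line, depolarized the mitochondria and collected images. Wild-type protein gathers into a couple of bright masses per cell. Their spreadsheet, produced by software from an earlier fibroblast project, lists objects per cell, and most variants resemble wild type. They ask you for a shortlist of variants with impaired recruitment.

The usual approach is to keep the established score and sort the spreadsheet, but that assumes more recruitment makes more objects. Here, a weakened variant may make two small, faint masses where wild type makes two large, bright ones. Both score two. Counts still rise on depolarization, so the positive control gives you no warning. Nor can you rescue things by requiring more than three puncta, because even wild type would fail.

Go back to the images. First, look at resting and depolarized wild-type cells, and check that the software is not rejecting the biggest masses.

Next comes the change that matters most. For every cell, add up the area of its puncta, and divide their mean fluorescence by the mean in the rest of the cytoplasm. That division helps allow for uneven expression. A cell with no puncta has zero area and no ratio, so report how common those cells are. Given this morphology, make area and intensity your main readouts before seeing any variant's p-values.

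Now ask how well each measure separates your controls. Calculate (median₁ − median₂)/√(MAD₁² + MAD₂²), taking each MAD as 1.4826 times the median absolute deviation across wells. Direct support for these readouts is slim and concerns chemical inhibition, so check for yourself that a weaker stimulus lands between the controls.

Then revisit the timing. These cells may be slower than fibroblasts, and a variant may simply arrive late. Compare variants unstimulated and at several stimulus doses, reporting counts, area and intensity across independent plates. Finally, check cell numbers and mitochondrial images, because toxicity or altered clustering could mislead you.

A variant that passes those checks and shows lower area and intensity belongs on your shortlist, even with a normal count. You have evidence that it is recruited less at that time point.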